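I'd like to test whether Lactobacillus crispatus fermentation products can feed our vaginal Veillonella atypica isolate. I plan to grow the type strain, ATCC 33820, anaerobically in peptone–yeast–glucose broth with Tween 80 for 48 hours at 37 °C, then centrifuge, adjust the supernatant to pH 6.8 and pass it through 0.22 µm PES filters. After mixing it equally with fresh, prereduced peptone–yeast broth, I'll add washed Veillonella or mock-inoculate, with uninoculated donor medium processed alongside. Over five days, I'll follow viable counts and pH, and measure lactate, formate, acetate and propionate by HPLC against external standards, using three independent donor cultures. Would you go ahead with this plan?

Spent-medium experiments work when the recipient's response can be traced to something the donor made. Leftover glucose often undermines that, but Veillonella atypica generally does not ferment glucose and relies on organic acids such as lactate. Peptone and yeast extract could support some background growth, which your processed, uninoculated donor medium will reveal. Washing the cells limits lactate carried over from the starter culture.

Inhibition could instead conceal feeding. Acidity is the main candidate, and adjusting to pH 6.8 leaves almost no undissociated lactic acid. L. crispatus can make hydrogen peroxide, but that requires oxygen, so anaerobic growth and dilution into prereduced broth should keep it low. Tween 80 supports the donor and is also present in the control medium. Filtration should remove the lactobacilli while passing the small acids, and the mock inoculation will reveal any continuing metabolism.

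The donor may grow less densely in this broth than in MRS, but as a rough estimate it should still produce tens of millimolar lactate, enough to follow after twofold dilution. It makes both D- and L-lactate, which ordinary HPLC will not separate. That does not undermine your question, because total lactate loss alongside product formation demonstrates use of either form. Veillonella may decline once lactate runs out, but following viable counts over time protects you from relying on a misleading final count.

I would go ahead as planned, and I am fairly confident that the controls cover the main risks. Greater growth than in the control medium, together with lactate loss and accumulation of propionate and acetate that are absent from the mock, would support cross-feeding. That conclusion would apply near neutral pH, leaving open how much occurs in an acidic vagina dominated by L. crispatus.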